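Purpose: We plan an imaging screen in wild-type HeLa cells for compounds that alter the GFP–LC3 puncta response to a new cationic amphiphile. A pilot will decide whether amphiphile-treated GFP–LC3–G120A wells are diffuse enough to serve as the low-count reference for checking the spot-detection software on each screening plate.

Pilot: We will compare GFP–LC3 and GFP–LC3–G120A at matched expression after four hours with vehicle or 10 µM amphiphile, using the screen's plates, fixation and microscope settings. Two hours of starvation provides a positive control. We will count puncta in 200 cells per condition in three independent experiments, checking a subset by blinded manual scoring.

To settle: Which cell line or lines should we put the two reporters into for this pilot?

The G120A wells have to show what our software counts when screening cells see the amphiphile but the reporter cannot be lipidated. The mutation removes the glycine needed for conjugation, so that block holds in any host. What depends on the host is everything else that makes a spot, including protein aggregates, autofluorescent vesicles and uneven cytoplasm around swollen lysosomes.

The main risk is that G120A can still bind p62. If the amphiphile impairs lysosomes enough for p62 bodies to build up within four hours, the mutant could collect in them and look punctate. That is just what we need the pilot to reveal, and it will do so fairly only if the cells handle p62 as our screening cells do.

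An ATG5 or ATG7 knockout might seem a cleaner background, but such cells tend to accumulate p62 bodies even without treatment. Both reporters could then form spots, leading us to reject a reference that would have worked in the screen. We would also lose the starvation response as our positive control. Removing p62 carries the opposite risk, since G120A could look reassuringly diffuse there and still form puncta in wild-type cells. A flatter line such as U2OS might be easier to image, but its drug uptake and background would tell us little about our own plates.

Endogenous LC3 is no reason to avoid wild-type cells, because it is unlabelled and cannot restore the mutant's missing glycine. Unequal overexpression could distort the comparison, but we are matching expression. Fixation and optical artefacts will be those of the screen, and blinded scoring should expose software that mistakes vacuole edges for spots. A second line might help explain any G120A puncta, but we can decide whether the wells are usable without knowing the cause.

We cannot yet say whether the mutant will stay diffuse, but we can be confident about where to test it. We should put both reporters, separately, into the same wild-type HeLa stock that we will use for the screen.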